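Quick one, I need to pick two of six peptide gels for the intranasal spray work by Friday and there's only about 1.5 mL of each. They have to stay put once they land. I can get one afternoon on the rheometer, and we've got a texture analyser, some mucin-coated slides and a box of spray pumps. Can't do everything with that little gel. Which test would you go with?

I'd spray each gel through your actual pump onto a mucin-coated slide, tilt it and measure how far it runs. That tests both whether it sprays and whether it recovers quickly enough to stay put after passing through the nozzle, where shear is far higher than in a routine rheometer test.

Priming is the main drain on your gel. A 100 µL pump may take five shots to prime, so check that first with buffer, and stand the dip tube in a narrow vial to cut dead volume. Use a fresh pump per gel, aim for three measured shots and reserve about 0.3 mL. Collect the priming shots too, as spare sheared material.

Warm the slides to about 34 °C and wet them with the same small amount of simulated nasal fluid or saline, because salt can change peptide gelation considerably. Fix them at 45° before spraying, fire from about 3 cm and film beside a ruler. Read the run distance at 30 seconds and five minutes, keeping them covered between readings. Include a buffer control, and weigh the pump and vial before and after each shot so that a small dose doesn't pass for good retention.

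Drop any gel that clogs or comes out as a jet, then take the two that run least with consistent shot weights. If several don't move, drip warm saline over them at a fixed rate and see which lasts longest.

Use the rheometer afternoon only for a remaining tie, or as the fallback if priming takes too much gel. A 20 mm plate at a 0.5 mm gap needs about 0.16 mL. Measure G′ at small strain, shear at 1,000 s⁻¹ for 10 seconds, and favour the gels whose G′ climbs back above G″ soonest. I'd skip the texture analyser, since pulling a probe off unsprayed gel says little about dripping.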